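"No cuts, so no binding" is an easy misreading of a tethered-nuclease map. In this method, a protein carries a nuclease that marks its DNA sites by cutting nearby. Too short a connector can silence the signal, probably by keeping the nuclease out of range of the DNA.

Microscopists can likewise misjudge how many motor proteins cover a microtubule. The diffraction signal from their regular spacing fades if they wobble, even when coverage is high. In each case, detection takes binding plus another property, and binders without that property go unrecorded.

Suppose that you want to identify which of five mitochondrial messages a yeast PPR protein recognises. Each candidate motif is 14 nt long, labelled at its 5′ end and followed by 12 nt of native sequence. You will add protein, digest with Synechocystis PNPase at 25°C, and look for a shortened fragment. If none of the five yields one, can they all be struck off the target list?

This assay also attaches a condition to being seen.

| Method | Event sought | Added condition | False verdict |
|---|---|---|---|
| Tethered nuclease | DNA binding | Reach | No site |
| Diffraction | Motor binding | Order | Few motors |
| PNPase digestion | RNA binding | Resisting an engaged enzyme | No target |

The match is one of logic, and doesn't tell you whether this protein will yield. However, a 3′ tail as short as 8 nt can let PNPase destroy a bound site, probably by displacement. You could conclude only that no barrier was detected, and striking off all five might discard a true target.

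Results differ among laboratories, so test the possibility. Remake each RNA to end 0–1 nt after the complete motif, with a 3′ hydroxyl, and measure intact RNA relative to a protein-only lane. Require dose-dependent survival, with none for BSA or a matched nonbinding RNA, and run a gel shift before rejecting any candidate. Map the edges of confirmed sites afterwards, on separate tailed RNAs with an enzyme such as Dis3.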